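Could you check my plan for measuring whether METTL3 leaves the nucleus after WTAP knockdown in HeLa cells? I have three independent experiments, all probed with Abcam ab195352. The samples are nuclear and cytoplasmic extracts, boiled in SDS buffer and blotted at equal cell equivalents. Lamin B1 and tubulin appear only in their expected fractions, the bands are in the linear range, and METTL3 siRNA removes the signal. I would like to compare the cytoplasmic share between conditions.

Go ahead with the data you have. Ab195352 largely misses cytoplasmic METTL3 when it is used for immunofluorescence, and that application calls for Proteintech 15073-1-AP. Your samples were denatured and blotted, and under those conditions ab195352 detects both pools.

Subtract local background from each band. Because you loaded equal cell equivalents, the cytoplasmic share is cytoplasmic signal / (cytoplasmic signal + nuclear signal). Compare knockdown with control within each experiment. Given your clean fractions, a consistent increase means that the distribution has shifted toward the cytoplasm.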